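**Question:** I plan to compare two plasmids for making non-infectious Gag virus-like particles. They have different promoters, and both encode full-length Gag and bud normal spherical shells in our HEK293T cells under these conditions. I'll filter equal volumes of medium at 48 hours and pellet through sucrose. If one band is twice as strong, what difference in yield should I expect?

**Best answer:** You're reading everything that sediments as one product, and such totals run high when other material contributes. Sludge tests can overstate biodegradation this way, probably because carbon stuck to solids is counted as consumed. With Gag, an assembly-defective mutant can give a Coomassie-visible band and no recognizable particles, so calling a domain dispensable takes electron microscopy.

That false positive involves a construct whose assembly is in doubt. Both of yours are already known to form particles, and comparing such constructs is what pelleting is good for. Expect roughly twice the yield. Load equal fractions of each pellet, keep the signals in the linear range, and average the ratio over independent transfections.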